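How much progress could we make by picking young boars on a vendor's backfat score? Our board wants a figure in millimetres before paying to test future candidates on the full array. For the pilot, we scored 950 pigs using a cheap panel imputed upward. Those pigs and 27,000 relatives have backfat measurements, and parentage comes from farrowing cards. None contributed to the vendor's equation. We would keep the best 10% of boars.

Your pilot combines imputed genotypes with parentage from cards. Both introduce variation that does not follow the recorded pedigree, so the score's heritability may be far below its theoretical value of one. Your forecast is proportional to accuracy, so mishandling this carries straight into the budget.

Fit the score alone in a pedigree animal model, and investigate identities, parents and imputation if heritability is low. Next, fit score and backfat together by REML, freely estimating the genetic matrix, both residual variances and the residual covariance. Take the genetic correlation as the accuracy, r.

Selected boars should be genetically leaner by about 1.755 × r × σ, where σ is backfat's additive standard deviation in millimetres. Their progeny inherit half of that. This assumes that future full-array scores are essentially free of genotyping error.

Setting the score's residual to zero could understate gain by roughly 30% if its heritability is one half, while dropping a positive residual covariance could overstate it. These are theoretical expectations, so run that version for comparison. Give the board a range based on the free model's standard error.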